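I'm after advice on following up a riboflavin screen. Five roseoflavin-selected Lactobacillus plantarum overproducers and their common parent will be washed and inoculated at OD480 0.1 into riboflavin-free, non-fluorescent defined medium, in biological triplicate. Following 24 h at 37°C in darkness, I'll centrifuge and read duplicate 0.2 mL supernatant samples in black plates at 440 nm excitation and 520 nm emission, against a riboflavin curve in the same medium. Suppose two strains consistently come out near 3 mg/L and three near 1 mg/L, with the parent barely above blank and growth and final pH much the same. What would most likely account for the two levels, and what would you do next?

The signal begins with riboflavin made from GTP and ribulose 5-phosphate by the rib operon enzymes. Washing, riboflavin-free medium and the nearly blank parent make carryover negligible. Once made, the vitamin can stay in the cells, become FMN or FAD, or reach the supernatant, so the lower strains might simply retain more. However, hiding 2 mg/L in roughly 1 to 2 g/L of dry cells would require around a millimolar of extra intracellular flavin, well above ordinary pools. That is unlikely in siblings with similar growth.

Released riboflavin is stable for a day in dark, acidic medium, leaving the reading itself as the other concern. Acid can reduce its fluorescence relative to standards in fresh medium, but similar final pH makes this a shared, modest error. At 3 mg/L, or 8 µM, absorbance through the well is only roughly 0.05, so inner filtering is small and is reproduced in the curve. Neither effect could create a threefold split.

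The difference therefore points back to synthesis. Roseoflavin is converted to an FMN analogue that represses the rib operon through its FMN riboswitch, and resistance in this species commonly comes from mutations in that leader. Different changes relieve repression to different degrees. Reduced flavokinase activity could also raise production by lowering FMN, but is a less likely first explanation.

The two levels most likely reflect real production differences caused by different riboswitch alleles, with stronger derepression in the 3 mg/L pair and partial repression remaining in the other three. Strains within a level may share a mutation or be siblings. The next step is to amplify and sequence the rib promoter and leader from all five and the parent, then compare rib transcript levels with and without added riboflavin. If high and low strains have identical leaders, whole-genome sequencing should follow, starting with the flavokinase/FAD synthetase and purine supply genes.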